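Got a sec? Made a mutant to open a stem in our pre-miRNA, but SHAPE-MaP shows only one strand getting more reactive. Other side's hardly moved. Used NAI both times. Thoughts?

My best bet is that the stem did open and the quiet strand found a new partner. Pre-miRNA hairpins can slip register or form a small alternative helix, leaving one strand exposed and the other still paired. Look for positions elsewhere that became less reactive in the mutant, especially in the apical loop or any flanking cassette, since those would mark the new partner.

The next possibility is that the strand is free but reports poorly. With SuperScript II in manganese, NAI tends to give strong signal at unpaired A and much weaker signal at C. With TGIRT-III, A can instead be weakest. That may vary by protocol, so compare bases at positions you know are unpaired. If the quiet side is rich in a weakly reporting base, this becomes the likelier explanation, and your mutant may be doing just what you designed. Stacked bases can also stay quiet without pairing.

Also make sure that strand is really being measured. On such a short RNA, a primer can cover much of one arm and erase its mutation signal. Check primer positions, depth and DMSO background, and confirm that you aligned to the mutant reference. Compare the background-subtracted rates before normalization too, because scaling each profile separately can shrink a real increase. If primers are the problem, move their sites into flanking cassettes or ligated adapters.

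Today, I would fold both full constructs in RNAstructure, with and without the SHAPE restraints, and inspect the pairing probabilities for the quiet strand. If a new partner appears, mutate two or three bases of that partner and see whether the strand becomes reactive. If none appears, DMS is the quickest experiment, since it reads the pairing faces of A and C directly. Reactive As or Cs would mean the strand is open and the NAI readout missed it. For RNA folded in vitro, run a native gel alongside, because hairpins readily dimerize. Snap-cooling dilute RNA before adding magnesium favors the monomer.

If it stays ambiguous, design a second mutant on the opposite arm, screened for alternative folds and chosen to restore pairing when combined with the first. That gives you both an independent disruption and a compensatory rescue.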